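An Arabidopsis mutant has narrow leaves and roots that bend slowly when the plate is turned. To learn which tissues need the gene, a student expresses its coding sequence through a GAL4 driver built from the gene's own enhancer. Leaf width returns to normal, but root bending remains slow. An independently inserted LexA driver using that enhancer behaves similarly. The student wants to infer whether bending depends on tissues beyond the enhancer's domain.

Each rescued plant received two things, a gene product and an extra enhancer. Slow bending could therefore reflect either inadequate expression or harm from that enhancer, which need not affect leaves. Switching activator and insertion retains both possibilities.

It follows that they must be separated. Measure bending in wild-type plants carrying each driver alone, at matching copy number, against driverless siblings. Then rescue without the fragment, through a harmless, unrelated enhancer active in the same tissues. Recovery removes the need to invoke other tissues. Evidence for such interference is slim and comes from flies, so these controls must decide.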